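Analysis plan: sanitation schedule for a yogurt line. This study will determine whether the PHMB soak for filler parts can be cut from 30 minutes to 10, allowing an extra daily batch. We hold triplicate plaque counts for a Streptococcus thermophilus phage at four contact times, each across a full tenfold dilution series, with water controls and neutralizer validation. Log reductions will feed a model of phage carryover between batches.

Admit no reduction to the model until titers have been compared across dilutions and times. PHMB can bundle infectious phages so that many produce one plaque, understating carryover despite valid neutralization. The evidence is only qualitative, so screen these data directly. Where adjacent, equally plated dilutions total N plaques, expect N/11 on the weaker (standard deviation 0.29√N). Titers must not rebound beyond control scatter. Repeated failure of either check makes inactivation unquantifiable and leaves the shorter soak unsupported. Otherwise, enter log₁₀(control/treated) as a plaque reduction that could still overstate kill.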